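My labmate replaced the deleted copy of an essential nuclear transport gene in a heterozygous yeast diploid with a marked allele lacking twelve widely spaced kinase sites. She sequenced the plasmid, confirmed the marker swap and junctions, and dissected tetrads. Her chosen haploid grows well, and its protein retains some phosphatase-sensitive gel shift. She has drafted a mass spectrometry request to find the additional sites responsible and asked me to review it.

The allele went into a cell that still had a wild-type copy, and nobody has sequenced it since. That copy can restore original codons despite correct markers and junctions, so her "additional" sites could be among the original twelve. Before submitting samples, she should sequence the entire gene from this haploid and from haploids of independent transformants. If sites repeatedly revert, she should cover the deletion with the full allele on a centromeric plasmid and verify it again. A shift that persists with all twelve substitutions confirmed would justify further mapping.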